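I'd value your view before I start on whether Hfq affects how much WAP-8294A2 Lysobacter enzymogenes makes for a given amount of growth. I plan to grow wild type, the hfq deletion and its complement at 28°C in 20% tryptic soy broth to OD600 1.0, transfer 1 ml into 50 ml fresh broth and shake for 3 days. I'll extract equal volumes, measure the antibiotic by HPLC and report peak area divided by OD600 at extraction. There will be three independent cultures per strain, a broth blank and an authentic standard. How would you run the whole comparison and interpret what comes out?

Your comparison depends on OD representing growth and on the extract representing what was made, so I'd check what could disturb each.

Losing hfq could enlarge the cells, which would change OD per cell. However, you want yield per amount of growth, and OD follows biomass much better than it follows cell number. Size changes might introduce a rough error of tens of percent, which matters for a marginal difference but is unlikely to create a severalfold one. Clumping or lysis by day 3 would matter more, and should be evident from a growth curve and a look under the microscope.

The handling steps could also lose product. WAP-8294A2 is an amphiphilic cyclic lipodepsipeptide, so it can stick to cells, filters and plastic, and its ester bond is vulnerable to alkali. Losses shared by all strains largely cancel. They would mislead only if recovery differed, for example because the mutant retained more on its cells. Extracting whole culture removes most of that concern, and spiking standard into each strain's culture checks the rest. The dilute broth contributes little that your blank won't reveal.

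I'd run it essentially as planned. Use matched flasks and shaking, start each preculture transfer at OD 1.0, and record OD daily on well-dispersed samples diluted into the linear range. Extract equal volumes of whole culture under identical, mildly acidic conditions with a solvent that recovers your spike well, and keep extracts cold. Identify the peak by retention time and UV spectrum, within the standard's linear range. Report raw area, OD and their ratio relative to wild type. A higher ratio in the deletion that returns towards wild type on complementation means Hfq restrains accumulation per unit growth, while a rescued decrease means it promotes it. Similar ratios mean no detectable effect at day 3. Neither direction establishes direct regulation, and for a small difference I'd confirm against dry weight.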